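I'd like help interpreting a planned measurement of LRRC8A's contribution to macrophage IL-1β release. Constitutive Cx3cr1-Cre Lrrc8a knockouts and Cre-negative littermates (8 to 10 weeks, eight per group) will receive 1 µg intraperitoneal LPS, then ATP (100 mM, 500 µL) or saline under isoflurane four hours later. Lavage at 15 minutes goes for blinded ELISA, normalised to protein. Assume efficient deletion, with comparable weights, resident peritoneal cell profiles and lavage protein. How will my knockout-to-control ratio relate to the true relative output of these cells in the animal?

I'll follow a peritoneal macrophage through the experiment. If it is a knockout, it has lacked LRRC8A since its precursors expressed Cx3cr1, so I first wonder whether it lives among a different population of cells. To mimic a twofold change in release, I would need roughly a twofold change in responding cells. Comparable resident profiles make that unlikely.

LPS arrives, and over four hours the cell builds up pro-IL-1β and NLRP3. It may stick to the mesothelium or omentum, but it can still release cytokine into the cavity. Neutrophils arriving meanwhile could contribute IL-1β and dilute a genotype difference. However, they generally release much less per cell, and incoming monocytes are largely targeted by this Cre too, so I expect only modest dilution after 1 µg of LPS.

Then comes ATP, under the same anaesthetic in both genotypes. P2X7 opens within seconds, potassium leaves, and over the next minutes caspase-1 activates and IL-1β escapes. Could the solution also swell the cell and recruit LRRC8A artificially? Neutralised 100 mM sodium ATP is, if anything, hypertonic, so it delivers no hypotonic shock. At 15 minutes the cell is responding where it lives, and lavage collects what it has already released. There is no isolation or culture period in which its state could drift, and prompt chilling and spinning will limit further release. With comparable lavage protein, normalisation leaves the ratio essentially unchanged.

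I therefore expect your knockout-to-control ratio to track the true relative output over those 15 minutes, within sampling error, with the saline groups showing how much is ATP-dependent. A ratio near 0.5 would mean about half the release, while a ratio near one would mean LRRC8A is largely dispensable for this response to LPS and ATP.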